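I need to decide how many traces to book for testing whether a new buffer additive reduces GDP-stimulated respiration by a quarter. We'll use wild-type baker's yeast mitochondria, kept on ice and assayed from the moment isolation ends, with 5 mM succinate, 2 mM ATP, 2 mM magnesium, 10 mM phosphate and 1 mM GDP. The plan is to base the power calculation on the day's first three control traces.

That calculation assumes that the earliest readings from a fresh batch come from the same distribution as all the rest. If the batch steps from one state to another, a pilot spanning the step gives the wrong mean and counts a systematic change as noise.

Here the step can be large. GDP can stimulate about 2.3-fold on the first run, then about 1.25-fold for five hours or more. My three increments would be something like 245, 50 and 50 nmol O/min/mg, averaging 115. I'd be planning around more than twice the lasting signal, with a meaningless variance. If I reused those traces as controls, a harmless additive would appear to inhibit by nearly 60%. Randomizing would only change which group received the high value.

So I'll specify now that trace one is untreated and gets its own line in the report. I'll log every start time relative to isolation, resume with vehicle 15–30 minutes later, and continue until two increments in a row agree within our usual repeatability. Simply waiting isn't enough, since nobody has separated elapsed time from run order.

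The variance estimate will come from further traces on that plateau. A quarter of 50 is only about 12 nmol O/min/mg, and that is the difference I must have enough replicates to detect. I'll book those as balanced, interleaved additive and vehicle runs, plus one last vehicle slot to check that the plateau lasted.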